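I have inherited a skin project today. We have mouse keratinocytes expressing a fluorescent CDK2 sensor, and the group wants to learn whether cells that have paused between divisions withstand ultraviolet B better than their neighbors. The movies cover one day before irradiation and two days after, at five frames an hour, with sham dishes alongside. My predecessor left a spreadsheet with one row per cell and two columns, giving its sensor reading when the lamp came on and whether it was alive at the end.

My worry is that the first column goes out of date. Irradiated cells may leave the cycle, gain whatever protection that brings, and still be credited to the cycling group. That group's survival is f × S(converters) + (1 − f) × S(persistent cyclers), where f is the share that leaves. If converters match the paused cells and f is two thirds, I will see only a third of the true difference.

So I need the movies. I will extract cytoplasmic over nuclear signal in every frame and follow each irradiated cell and its offspring as one family. Families go into three bins: quiescent at exposure, converted afterward, or active until death or the last frame.

To begin, I will call conversion when daughters hold at 0.5 or less from three hours past anaphase, or when an undivided cell sinks under 0.6. The sham dishes will calibrate those cutoffs, and I will write my rule for mismatched sisters first.

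A nucleus that condenses without dividing counts as dead, and a family ends when nobody is left. At each exposure I want Kaplan–Meier curves and proportions for all three bins, next to the spreadsheet's two-way result. Large families are harder to extinguish, so I will rerun this with each daughter carrying half her mother's weight.

Could I manufacture protection by accident? Yes, because a converter has to survive long enough to become one. I will discount dips right before death, and separately bin the living cells at one time after most switching, counting only deaths from then on.

I also need p21-null keratinocytes, once I confirm that they fail to pause. If quiescence helps, they should trail wild type by more after irradiation than after sham. That would be supportive only, since p21 does other jobs.

This approach rests on one epithelial line and says nothing about eventual regrowth, so I will measure f here first. If it is tiny, two groups will do.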